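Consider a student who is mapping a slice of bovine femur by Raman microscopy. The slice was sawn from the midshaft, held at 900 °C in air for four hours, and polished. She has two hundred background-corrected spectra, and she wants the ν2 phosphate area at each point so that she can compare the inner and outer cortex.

Most of you would draw a baseline under the band and integrate, and here you would be right.

When would that get you into trouble? In bone that retains its organic matrix, a shoulder near 393 cm⁻¹ overlaps the phosphate. Integrating it counts protein as mineral, and resting the baseline on it cuts away phosphate. For such tissue, we fit four phosphate Gaussians and an organic one, and keep only the phosphate sum.

But this slice spent four hours at 900 °C in air. Its collagen has burned away, so there is nothing left to produce that shoulder. An organic component would merely chase noise.

She should therefore choose flat regions on either side, say 370–378 and 495–505 cm⁻¹, subtract the line joining them, and integrate the band with identical limits at every point. She should also note the ν1 width, since relative ν2 area depends on crystallinity, and her fired mineral is far more crystalline than fresh bone. Then she can go ahead and compare her two regions.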